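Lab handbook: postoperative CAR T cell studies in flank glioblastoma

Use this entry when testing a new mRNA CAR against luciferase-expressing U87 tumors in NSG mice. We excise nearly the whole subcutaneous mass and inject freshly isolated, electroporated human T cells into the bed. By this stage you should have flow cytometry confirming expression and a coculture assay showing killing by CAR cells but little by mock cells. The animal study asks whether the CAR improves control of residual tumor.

1. **Make burden during days 2–8 primary.** Expect unexpanded mock cells to clear about 85–90% of tumors despite their weak killing in culture. Detecting 95% against 85% remission takes roughly 140 mice per arm, so keep one-month remission secondary.
2. **Consider expanding cells for five days.** Background remission may fall to about half of mice, with less graft-versus-host disease.
3. **Pilot every donor, then fix the window.** Measure variability, CAR persistence and the onset of mock regression. These planning figures have thin support, and the window needs verifying for unexpanded cells or single doses.
4. **Set a postoperative imaging cutoff.** Aim for about 90% removal, because leaving a quarter can prevent remission altogether.
5. **Include same-donor mock, irrelevant-CAR and saline arms.** Specific activity requires early separation from both cell controls.
6. **Image after resection and every two days through day 8.** Compare changes in log bioluminescence, since controls tend to regress only as CAR expression fades.
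7. **Allow 16(σ/Δ)² + 1 mice per arm.** This gives about 80% power at two-sided 5% significance, where σ is the change's standard deviation and Δ is the target difference.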